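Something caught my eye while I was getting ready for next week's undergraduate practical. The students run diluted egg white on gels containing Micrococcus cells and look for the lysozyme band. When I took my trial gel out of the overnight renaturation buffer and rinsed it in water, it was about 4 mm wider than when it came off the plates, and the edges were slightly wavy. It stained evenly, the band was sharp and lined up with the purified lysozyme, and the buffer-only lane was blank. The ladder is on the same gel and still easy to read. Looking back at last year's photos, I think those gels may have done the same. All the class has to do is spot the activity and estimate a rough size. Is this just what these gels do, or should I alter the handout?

Yes, this is just what these gels do. Polyacrylamide takes up water in dilute buffer and rinses, so an extra 4 mm and slightly wavy edges are normal. Your sharp band, matching standard and blank control show that the practical is working, and the size estimate holds because the ladder swells along with the samples.

The method can stay as it is. At most, add a line such as, "The gel may swell slightly and develop wavy edges, so compare your band with the ladder on the finished gel." Students should find lysozyme at about 14 kDa.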